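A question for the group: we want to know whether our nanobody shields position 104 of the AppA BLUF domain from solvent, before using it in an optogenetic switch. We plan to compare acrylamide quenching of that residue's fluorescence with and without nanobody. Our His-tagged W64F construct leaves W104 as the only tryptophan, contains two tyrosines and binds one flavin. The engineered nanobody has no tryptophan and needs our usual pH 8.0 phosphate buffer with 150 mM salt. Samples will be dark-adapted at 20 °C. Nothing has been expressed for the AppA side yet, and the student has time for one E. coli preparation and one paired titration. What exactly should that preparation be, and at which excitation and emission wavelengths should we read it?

With W64 gone and no tryptophan in the nanobody, my first thought is ordinary protein excited at 295 nm. But W104 sits near a flavin that can drain its excitation, so normally negligible backgrounds could matter.

At 280 nm, tyrosines in both proteins would contribute. Moving to 295 nm largely excludes them, provided they stay protonated. At pH 6 I would assume that, and at pH 10 I certainly wouldn't. At pH 8 a typical tyrosine is about one percent ionised, but its surroundings can raise that considerably, and phosphate can accept its proton after excitation. Tyrosinate absorbs at 295 nm and emits near 345 nm, overlapping tryptophan. A nanobody blank cannot remove AppA's own contribution, so covering a tyrosine could masquerade as shielding W104.

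The buffer is fixed, and removing the tyrosines would sacrifice Y21, which photoswitching requires. Exciting at 310 nm would greatly reduce the background but lose ordinary tryptophan too. However, 7-azatryptophan still absorbs there and emits further to the red. It is dim in water and could alter local hydrogen bonding, but both titrations would share that small substitution.

Acrylamide absorbance hardly worries me at 310 nm, and stopping near 0.2 M should limit static quenching. Strong illumination could accumulate the slowly recovering lit state, but brief, shuttered readings should avoid that. Protection will plateau once binding saturates, so a large nanobody excess only adds background.

I would prepare His-tagged W64F containing 7-azatryptophan, using a tryptophan auxotroph transferred to tryptophan-free medium with the analogue before induction. Purify the flavin-bound protein, remove imidazole and free flavin, then excite at 310 nm and read at 380 nm, with and without saturating nanobody. My two precautions are subtracting matched blanks, including nanobody, and confirming the reversible flavin red shift on a spare aliquot. I am moderately confident this is the better use of one preparation, since tyrosinate interference is a risk I have only inferred.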